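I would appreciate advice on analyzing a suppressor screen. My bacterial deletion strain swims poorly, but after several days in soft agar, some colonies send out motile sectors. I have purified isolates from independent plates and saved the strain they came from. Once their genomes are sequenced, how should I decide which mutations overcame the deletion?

Most people would subtract the parent's variants and choose the most frequently mutated gene. Yet soft agar can select faster spreading even in normal cells, so a gene hit in every isolate may simply reflect the assay. Take independent wild-type colonies through identical plates, purify their edges, and sequence those isolates alongside yours and both parents. Treat genes newly mutated in both backgrounds as probable assay adaptations. Then group the mutant-only changes by pathway, because suppressors may each hit a different member. Call them candidates until rebuilt alleles restore swimming.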